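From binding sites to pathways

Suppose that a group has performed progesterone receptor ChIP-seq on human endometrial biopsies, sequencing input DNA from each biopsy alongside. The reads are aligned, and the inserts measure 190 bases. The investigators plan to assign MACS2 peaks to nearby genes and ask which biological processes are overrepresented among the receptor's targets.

An enrichment analysis inherits every false peak, and the input can be a source of them. When given a control, MACS2 estimates local background from it. A patchy control may set that estimate too low, yielding several times more peaks and padding the gene list with bystanders.

Therefore, call each biopsy with and without `-c`, holding `--nomodel --extsize 190 -q 0.05` constant, and exclude blacklisted regions. Compare counts and overlaps. Large changes at `-q 0.01`, or between genome sizes of 2.45 and 2.7 billion bases, indicate marginal calls.

Next, inspect shared and run-specific peaks separately. Credible groups rise above their ChIP flanks and contain progesterone response elements more often than matched random regions. Retain the input if its additions pass, or if it chiefly removes artifacts. Otherwise, use the no-control peaks, minus those with obvious input pileups. Apply one policy to all biopsies, report all counts, and verify known targets before testing pathways.

How often inputs misbehave is poorly established, so the inspection must decide.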